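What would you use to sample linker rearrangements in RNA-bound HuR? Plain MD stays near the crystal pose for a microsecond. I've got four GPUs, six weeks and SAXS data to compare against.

I'd use REST2 in GROMACS with PLUMED, scaling the linker and the residues at the interdomain contact, since it needs no guess at a reaction coordinate. I'm assuming you have the RRM1-RRM2 construct. First, though, calculate SAXS curves from your existing run with CRYSOL or FoXS. RNA binding closes these domains, so if the curves fit, staying near the crystal pose may be right.

Otherwise, start with 8 to 12 replicas spanning effective temperatures of 300 to 450 K, attempting exchanges every 2 ps and aiming for 20 to 30% acceptance. Leave the RNA unscaled and make the box large enough for your measured Dmax plus a margin. Use fixed-charge water, since polarisable O3P with ff19SB/OL3 can unravel loops and termini, which can pass for better sampling. Allow one week for tuning, four for production and one for analysis. At 40 ns/day per replica, that gives about a microsecond each.

Check that replicas make repeated round trips, each RRM stays folded, the RNA stays bound, and both halves of the run give similar interdomain distributions. If RNA contacts steadily decay in OPC, the water may be contributing, so compare with ff14SB/OL3 in SPC/E. Then reweight the unscaled ensemble against SAXS using Bayesian maximum entropy, with tags and tails matching the measured sample. If a few frames take most of the weight, you're probably missing states.

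If the linker moves but the domains haven't by week two, switch to well-tempered metadynamics with four walkers, biasing interdomain distance and twist. For full-length HuR, I'd start with coarse-grained sampling instead, because the long hinge to RRM3 is unlikely to converge atomistically in six weeks.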